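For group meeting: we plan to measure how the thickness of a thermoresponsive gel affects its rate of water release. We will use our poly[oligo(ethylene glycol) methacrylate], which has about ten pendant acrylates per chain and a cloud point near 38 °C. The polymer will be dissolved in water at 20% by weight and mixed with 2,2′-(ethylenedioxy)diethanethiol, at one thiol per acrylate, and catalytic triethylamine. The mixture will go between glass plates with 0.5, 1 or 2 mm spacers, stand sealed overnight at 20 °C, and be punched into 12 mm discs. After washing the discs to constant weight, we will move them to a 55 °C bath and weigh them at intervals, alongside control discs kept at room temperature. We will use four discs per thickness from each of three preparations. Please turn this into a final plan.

Our comparison depends on the three thicknesses being the same network, so what happens during casting matters most. Triethylamine generates the thiolate we need, but the alkalinity also encourages ester hydrolysis and disulfide formation. With catalytic base, sealed plates and one night at 20 °C, both should be minor, and washing removes the amine before we heat anything. The dithiol becomes part of the gel and may shift its transition, though hardly from 38 to 55 °C. Reaction heat is also unlikely to cloud a thin, mostly aqueous layer held between glass.

Water is more troublesome, because as well as dissolving the polymer it stabilises thiolate and makes this addition much faster than in common organic solvents. With ten acrylates per chain, an ideal network forms at only about a third conversion. Although we have allowed a night for curing, the mixture could therefore set in seconds to minutes, while we are still mixing or filling. The 0.5 mm mould would be hardest to fill, and streaks or voids there could act as drainage channels that we would mistake for a thickness effect. Three preparations could all repeat that bias. We cannot be sure of the working time, since it depends strongly on the amine loading.

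At 55 °C, a collapsed skin may slow water release, but that belongs to the behaviour we want to measure. Leaching should be finished once weights are constant, and the room temperature discs will reveal losses from handling.

Before casting, we will time gelation in one small vial of the exact mixture at 20 °C, adding the triethylamine last. If it stops flowing freely within about ten minutes, we will lower the amine until it gives us that long, and use that loading for all three preparations. Curing, punching, washing and weighing will then proceed as proposed.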